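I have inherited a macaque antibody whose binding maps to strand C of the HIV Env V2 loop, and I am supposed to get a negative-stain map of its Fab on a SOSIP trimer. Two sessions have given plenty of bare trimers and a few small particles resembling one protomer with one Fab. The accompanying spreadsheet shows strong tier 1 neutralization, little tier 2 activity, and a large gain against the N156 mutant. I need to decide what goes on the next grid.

The gain without N156 is my clue, because that glycan helps hold the apex shut. Those protomers need not mean the Fab destroys trimers. It may require an occluded-open trimer, whose protomers rotate outward yet stay assembled, so imaging more closed trimers probably won't help.

I'll make N156Q, keeping N160 and the other stabilization, which could make intact complexes readily visible. Some N156 mutants bind PGT145 poorly and form more non-native particles, so I'll test binding before using that column and confirm intact trimers by EM before adding Fab. Evidence is limited, so I'll image the parent with Fab too.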